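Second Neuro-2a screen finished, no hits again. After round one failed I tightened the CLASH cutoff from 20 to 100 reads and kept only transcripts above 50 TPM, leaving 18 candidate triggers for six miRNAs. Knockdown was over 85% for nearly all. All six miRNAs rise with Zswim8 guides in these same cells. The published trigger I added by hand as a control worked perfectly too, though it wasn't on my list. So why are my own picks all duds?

Your filters are probably discarding the real triggers. The giveaway is that the published trigger works in your assay but didn't make your list. Read count and TPM favor abundant, ordinary targets, while a trigger can be modestly expressed and yield few chimeras. What usually sets it apart is extensive 3′ pairing, which changes AGO's conformation. Tightening the cutoffs probably made things worse.

Before screening again, trace that control through your pipeline and see where it drops out. If it fails the cutoffs, loosen them. If it was never called, check that your reference includes noncoding RNAs and full UTRs, and that tailed or trimmed miRNAs are allowed. If it's absent from the raw reads, you need deeper CLASH, ideally in Zswim8 knockout Neuro-2a cells alongside controls, so you can also look for enrichment.

Then rebuild from the unfiltered data, accepting a few unique chimeras and any clear expression. Extend the target fragments by about 25 bases before folding, since they often truncate the site. Keep UTR and noncoding sites with a perfect seed match, no more than seven consecutive central mismatches and at least six consecutive pairs within the miRNA's last 13 bases. Require positive phyloP conservation scores for both paired segments. Rank by the binding energy of the miRNA's 3′ region alone, using RNAhybrid, most negative first. This won't beat read counts in every system, so check that your control ranks highly without help.

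Take three to five candidates per miRNA into round three, including one pooled knockdown for each miRNA, because shared triggers are the next likeliest explanation. Expect hits for only some miRNAs, and confirm them by editing the site itself.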